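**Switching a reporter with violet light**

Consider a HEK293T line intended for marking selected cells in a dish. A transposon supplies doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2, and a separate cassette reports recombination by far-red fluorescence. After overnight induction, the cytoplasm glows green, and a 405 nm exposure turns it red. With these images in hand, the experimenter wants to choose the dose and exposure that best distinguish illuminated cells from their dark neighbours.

The telling detail is that PhoCl appears twice, so Cre is fully released only after two separate cleavages. Under stable, inducible expression, such a protein may convert visibly and still leave the reporter untouched. The evidence is narrow and does not distinguish incomplete cleavage from an effect of trimming Cre's N-terminus. Any construct must therefore be judged by reporter switching.

A single redesign addresses both possibilities. Begin the fusion with full-length Cre, follow it with one PhoCl, and finish with two ERT2 domains joined by about seven glycine and serine residues. The extra ERT2 strengthens otherwise poor retention without demanding another cut.

Some dark recombination persists, so keep expression low and brief. Try 2-10 nM doxycycline for 24 hours. Directly after washout, apply 405 nm light at 0.5 mW/mm² for 30 seconds, repeating twice at four-hour intervals. On day five or six, measure untreated (U), light-only, doxycycline-only (D) and doubly treated (B) cultures. Select the condition with the largest (B − U)/(D − U) that provides enough marked cells.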